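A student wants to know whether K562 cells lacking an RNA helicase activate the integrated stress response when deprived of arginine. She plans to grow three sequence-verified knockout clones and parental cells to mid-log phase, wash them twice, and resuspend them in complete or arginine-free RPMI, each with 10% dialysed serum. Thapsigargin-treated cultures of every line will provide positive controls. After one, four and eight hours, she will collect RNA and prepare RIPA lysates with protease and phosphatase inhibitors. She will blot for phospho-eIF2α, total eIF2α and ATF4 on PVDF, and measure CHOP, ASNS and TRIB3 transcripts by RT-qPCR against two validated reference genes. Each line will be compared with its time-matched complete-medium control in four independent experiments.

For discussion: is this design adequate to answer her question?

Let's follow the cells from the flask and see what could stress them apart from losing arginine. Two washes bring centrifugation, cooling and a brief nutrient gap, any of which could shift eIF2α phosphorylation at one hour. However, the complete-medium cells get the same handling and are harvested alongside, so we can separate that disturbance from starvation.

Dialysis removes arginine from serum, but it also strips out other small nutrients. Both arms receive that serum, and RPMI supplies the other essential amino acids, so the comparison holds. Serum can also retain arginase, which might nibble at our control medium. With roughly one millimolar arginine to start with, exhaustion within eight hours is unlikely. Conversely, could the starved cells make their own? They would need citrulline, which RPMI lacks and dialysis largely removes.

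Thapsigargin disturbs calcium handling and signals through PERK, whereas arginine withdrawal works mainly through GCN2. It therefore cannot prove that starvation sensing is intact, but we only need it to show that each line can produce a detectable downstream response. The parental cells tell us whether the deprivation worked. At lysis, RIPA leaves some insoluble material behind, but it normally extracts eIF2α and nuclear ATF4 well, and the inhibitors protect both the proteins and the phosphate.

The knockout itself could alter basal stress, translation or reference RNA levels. Would that hide the response she is asking about? A mild, chronic rise in basal signalling could escape both blots and target transcripts, since feedback can dampen them and thapsigargin only proves that large responses are detectable. Unchanged markers in complete medium therefore wouldn't show that the knockouts are unstressed. But abrupt arginine withdrawal is a strong, acute stress, which these assays suit. Each line has its own control, the reference genes are validated, and sampling from one to eight hours covers early phosphorylation and later transcription.

Measuring a subtle baseline shift would mean transducing and sorting all four lines with an ATF4 translation reporter, then adding ISRIB reversal and helicase re-expression. That would take weeks, and whichever way it came out, she would still need the same comparison of starved and fed cells. The design is adequate for her question, and she should go ahead as planned.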